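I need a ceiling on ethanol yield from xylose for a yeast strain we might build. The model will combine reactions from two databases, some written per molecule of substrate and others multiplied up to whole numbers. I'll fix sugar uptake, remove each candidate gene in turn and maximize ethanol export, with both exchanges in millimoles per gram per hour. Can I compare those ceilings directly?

Mixed conventions cause trouble when an objective sums over fluxes, as in linear MOMA, because multiplying a reaction through changes its weight in the sum. My objective contains only ethanol export. Multiplying an internal reaction's coefficients just divides its flux and bounds by that factor, leaving the same chemical conversions possible. The greatest achievable export stays put, so I need no scaling correction. I'll solve each deletion as planned, divide maximum export by xylose uptake and rank the theoretical yields.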